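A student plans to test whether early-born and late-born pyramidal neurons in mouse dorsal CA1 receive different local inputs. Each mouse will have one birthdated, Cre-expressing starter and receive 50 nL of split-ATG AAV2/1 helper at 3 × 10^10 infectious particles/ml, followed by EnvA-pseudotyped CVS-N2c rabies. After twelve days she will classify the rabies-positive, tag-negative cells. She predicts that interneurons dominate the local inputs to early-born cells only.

A hasty count would credit each starter with cells that may have no connection to it.

**1. Where would those cells come from?**

This preparation labels up to about 20 cells around the injection without any Cre, and they lack clear tag staining. They weigh most in whichever group has fewer true inputs, so they could create an apparent difference. Medial entorhinal counts are unaffected.

**2. What should she add?**

She needs a few mice without Cre, given the same virus lots and doses, with local and distant cells counted separately. They too should survive twelve days, since labelling in Cre-injected brains increases over time.

**3. Suppose an early-born starter has 42 interneurons among 56 local cells, a late-born starter has 13 local cells, and the highest control has 16. What follows?**

Subtracting 16 from both interneurons and total turns 75% into 26 of 40, or 65%. The majority survives, though 65% isn't a proven measure of connectivity. The late-born count cannot be told from background. She should keep the first finding and claim no birthdate difference from this pair.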